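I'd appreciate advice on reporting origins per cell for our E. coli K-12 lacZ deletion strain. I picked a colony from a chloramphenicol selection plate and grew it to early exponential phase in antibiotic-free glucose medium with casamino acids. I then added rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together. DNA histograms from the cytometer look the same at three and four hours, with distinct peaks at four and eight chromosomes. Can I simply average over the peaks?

Yes, take the average weighted by cell number and report it as your estimate of origins per cell at drug addition. Gate on single cells, find the fraction in each peak, and calculate four times the first fraction plus eight times the second.

That reading becomes unsafe when chloramphenicol is the drug used to stop initiation. Protein synthesis ceases quickly, yet some origins still fire, and the completed extra rounds raise the count without blurring the peaks. Such a count is only an upper bound. Your chloramphenicol was confined to the selection plate. You arrested the culture with rifampicin, the preferred reference, and a lacZ deletion gives no reason to suspect excessive DnaA activity. Your distinct, stable peaks also indicate that replication finished.

No correction or repeat is needed on this account. State the drugs, doses and incubation time alongside the result. Reports of the chloramphenicol effect are mixed, so should you ever want to arrest cells with it, check it against rifampicin on two halves of one culture first.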